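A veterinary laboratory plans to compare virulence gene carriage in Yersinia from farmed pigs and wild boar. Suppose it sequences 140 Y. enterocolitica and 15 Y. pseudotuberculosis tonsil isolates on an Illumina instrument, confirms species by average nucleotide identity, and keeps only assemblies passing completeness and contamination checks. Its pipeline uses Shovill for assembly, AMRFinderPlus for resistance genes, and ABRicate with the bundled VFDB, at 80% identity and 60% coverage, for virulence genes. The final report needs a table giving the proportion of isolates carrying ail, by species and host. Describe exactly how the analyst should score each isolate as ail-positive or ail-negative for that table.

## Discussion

The obvious rule is to call an isolate positive whenever ABRicate reports ail. Species confirmation and assembly checks make misidentification and contamination small concerns, and a gene of only about 550 bases will usually assemble intact. The 60% coverage threshold also tolerates some breakage at contig ends.

The database and identity cutoff deserve more thought, because together they decide which versions of a gene can be seen. ABRicate compares nucleotides, and its bundled VFDB holds a limited set of representative sequences. The Ail proteins of Y. enterocolitica and Y. pseudotuberculosis are only around 70% identical, so their genes probably fall below an 80% cutoff against each other. If the database represents ail only by the Y. enterocolitica sequence, all 15 Y. pseudotuberculosis isolates could appear negative, although that species normally carries the gene. The installed database's contents are uncertain, but this is a substantial risk, and it would also create a false host difference if those isolates came mostly from boar.

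Simply lowering the cutoff is unattractive, since Yersinia carries related outer membrane proteins, including OmpX, that could then be mistaken for Ail. Matching the reference to the species avoids both errors.

The analyst should therefore run ABRicate with a small custom database containing annotated ail from each species. An isolate is positive if it matches its own species' reference at 80% identity or more over at least 60% of the gene, and negative otherwise, counting each isolate once. As one precaution, a known positive genome of each species should first pass this rule. As a second, partial hits and any negative Y. pseudotuberculosis should be settled by mapping reads to the same reference and applying the same thresholds to the consensus. The table should report these calls as positives over isolates tested for each species and host.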